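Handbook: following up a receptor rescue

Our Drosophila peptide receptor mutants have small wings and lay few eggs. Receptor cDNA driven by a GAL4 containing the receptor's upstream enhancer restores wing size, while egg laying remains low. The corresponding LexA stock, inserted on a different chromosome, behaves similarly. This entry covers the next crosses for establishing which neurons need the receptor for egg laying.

A rescue score reflects both the restored gene and the driver DNA. An enhancer fragment can itself impair one trait, so even repeated failure need not mean that cells were missed.

1. **First, score each driver without effectors in receptor-normal females.** Match the rescue copy number and use background-matched noncarriers. Count eggs, because normal wings cannot vouch for behavior.
2. Compare GAL4 with LexA. A shared defect implicates their common fragment. Another enhancer in the same vector and site checks the backbone.
3. Compare rescued mutants with driver-only and wild-type females, because an impaired driver baseline makes weak rescue uninterpretable.
4. Choose an overlapping driver from an unrelated locus. Verify overlap and harmlessness, since either could fail.
5. Repeat rescue and knockdown with unchanged effectors and no suspect fragment. Full rescue plus a reproduced defect supports action in the new driver's receptor-expressing cells.
6. Drop egg-laying conclusions from intersections or subtractions containing an interfering fragment, since they inherit its effect.

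How often this happens is unknown. If step 1 is clean, investigate coverage, timing, dose, isoform and background.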